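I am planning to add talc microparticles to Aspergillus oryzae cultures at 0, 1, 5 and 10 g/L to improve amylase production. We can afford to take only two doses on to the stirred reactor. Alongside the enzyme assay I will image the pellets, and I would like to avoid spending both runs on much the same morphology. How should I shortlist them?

The usual shortcut treats doses with equal morphology numbers as equivalent, but that score ignores size, and falling solidity can cancel falling aspect ratio. This hides partial recovery in one inducible Aspergillus niger mutant in flasks. Whether talc produces similar cancellation needs checking.

Compare diameter, area, aspect ratio and solidity individually with your talc-free control. Where pellets become rounder but less solid, inspect their edges with labels hidden before assuming damage. Take forward the best amylase producer and the next best dose that differs from it on those separate measurements.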